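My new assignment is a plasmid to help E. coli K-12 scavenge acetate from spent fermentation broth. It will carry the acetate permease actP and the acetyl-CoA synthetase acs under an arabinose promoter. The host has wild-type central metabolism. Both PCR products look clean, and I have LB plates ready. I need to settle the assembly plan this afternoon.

Pairing a transporter with a CoA-activating enzyme gives me pause when the host cannot use the thioester. In that case, leaky expression and traces of acid in rich medium may exhaust free CoA, and including a consuming enzyme can rescue the cloning. Here, though, the product is acetyl-CoA, which this host constantly turns over through citrate synthase and other enzymes. The CoA comes straight back, so I need no extra gene. I will assemble the two inserts directly, plate on LB without arabinose, and sequence a few colonies as usual.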